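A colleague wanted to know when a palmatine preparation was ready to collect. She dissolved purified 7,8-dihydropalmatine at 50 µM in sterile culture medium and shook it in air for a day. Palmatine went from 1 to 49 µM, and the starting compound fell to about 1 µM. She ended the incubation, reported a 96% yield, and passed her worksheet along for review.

Her endpoint is sound. Substrate disappearance misleads when a tetrahydroprotoberberine is heated in broth, because that conversion removes four electrons and material apparently lingers partway for many hours. She started from the dihydro compound, which is a single two-electron oxidation from palmatine, so that holding stage is absent. Her figures agree: about 49 µM was consumed and 48 µM appeared, leaving no meaningful pool to wait for.

The yield is correctly given by (49 − 1)/50, or 96%. She can collect the product as planned.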